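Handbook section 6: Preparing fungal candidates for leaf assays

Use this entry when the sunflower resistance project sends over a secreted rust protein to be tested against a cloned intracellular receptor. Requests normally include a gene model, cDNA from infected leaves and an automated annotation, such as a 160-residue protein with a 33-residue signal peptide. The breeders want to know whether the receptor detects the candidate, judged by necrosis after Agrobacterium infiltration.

1. Clone the spliced sequence from native start to stop, because this template supplies every shorter version.
2. Consult two cleavage predictors. Disagreement, or a length above roughly 30 residues, makes the boundary doubtful.
3. Always build both the complete and predicted mature forms, since either can fail. Some effectors need their signal peptide removed, while others lose recognition when trimmed a few residues too far.
4. Bridge doubtful boundaries with cuts five or six residues apart, adding any alternative predicted site. For the example above, delete 20, 26 and 33 residues. A deletion of k residues needs a new start codon ahead of nucleotide 3k + 1.
5. Keep the vector constant so that constructs are comparable. Include receptor-free patches to reveal unrelated necrosis, and a known pair to verify the assay.
6. Report recognition if any form reliably gives receptor-dependent necrosis. Never discard a candidate on one construct, and recheck negatives in resistant and susceptible sunflower where possible to catch faint responses.

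How often either form fails is unknown, so let the panel decide for each candidate.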